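Susceptibility testing is supposed to predict how well a drug will work. For tuberculosis strains lacking the methionine-making enzyme MetH, standard medium understates sulfonamide activity. It omits vitamin B12, probably available inside host cells, which turns off their fallback enzyme.

Rich broth likewise understates how well nitric oxide shields E. coli from β-lactams. With respiration inhibited, abundant nutrients probably offer other ways to power the membrane, so killing continues. Each medium leaves open a way around the impairment.

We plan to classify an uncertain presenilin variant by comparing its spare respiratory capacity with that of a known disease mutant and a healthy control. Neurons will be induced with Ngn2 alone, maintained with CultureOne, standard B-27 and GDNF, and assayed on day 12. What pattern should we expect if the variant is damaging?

Here again the medium may do work that the cells would otherwise do themselves, making a defect look minor. B-27's antioxidants correspond to the fallback enzyme and the abundant nutrients. Even the known mutant could match the control, and a damaging variant could pass as benign.

Lost spare capacity can stay hidden in antioxidant-rich medium. This isn't reproduced everywhere, so validate it as you go.

1. On day 5, put all lines into the primary condition, 2% B-27 minus antioxidants.
2. Run complete B-27 wells for comparison.
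3. Assay on days 12 and 20. Without added miR-9/9* and miR-124, the deficit may appear only on day 20.
4. Interpret the variant only if the known mutant separates from the control.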